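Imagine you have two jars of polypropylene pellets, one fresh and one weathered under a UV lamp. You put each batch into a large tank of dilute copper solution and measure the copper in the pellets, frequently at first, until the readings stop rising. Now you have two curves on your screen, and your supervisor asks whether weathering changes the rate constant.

You'll want to fit an exponential through zero, and it will look convincing. But copper can rush in while diffusion layers are forming, pushing your fitted k up as much as tenfold. Each material gets a different error, so your ranking can flip.

Instead, write q = qe − (qe − q0)exp(−kt), where qe is the plateau, and let q0 float to represent that rush. Then delete (0,0). Yes, the pellets started clean, but keeping that point brings much of the bias back! Expect accuracy of roughly twofold, and model the rush explicitly before trusting smaller differences.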